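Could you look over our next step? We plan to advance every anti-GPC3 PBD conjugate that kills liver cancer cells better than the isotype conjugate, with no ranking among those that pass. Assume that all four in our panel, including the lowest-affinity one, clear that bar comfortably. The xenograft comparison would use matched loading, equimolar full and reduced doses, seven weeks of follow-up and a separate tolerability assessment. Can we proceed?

Requiring better killing than isotype is standard, and its weakness is that it can eliminate a moderate binder that looks nonspecific in culture yet controls tumors best at low doses. That loss requires a candidate to fail. All four of yours pass, including the weakest binder, and you are not ranking them, so the filter cannot cost you the winner.

There is no rejected conjugate to retest. Keep your criterion, take all four into the xenografts as planned, and choose on lasting control at reduced dose together with tolerability.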